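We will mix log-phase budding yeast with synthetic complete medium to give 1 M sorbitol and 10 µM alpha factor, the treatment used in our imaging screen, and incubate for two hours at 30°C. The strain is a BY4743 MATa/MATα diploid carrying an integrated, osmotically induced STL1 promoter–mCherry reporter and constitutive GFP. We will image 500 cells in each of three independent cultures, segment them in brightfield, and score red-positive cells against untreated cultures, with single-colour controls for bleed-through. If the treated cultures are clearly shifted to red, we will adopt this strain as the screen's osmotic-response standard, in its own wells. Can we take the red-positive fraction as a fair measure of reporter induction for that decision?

The main thing to establish is whether anything in this treatment could make cells look red, or hide red cells, independently of STL1 induction.

Alpha factor deserves the first look, because in MATa cells it causes arrest and shmoo formation and activates a pathway that shares components with osmotic signalling. Those effects could alter both reporter accumulation and segmentation. Your MATa/MATα diploid, however, does not appreciably express the receptor Ste2, and it represses other essential parts of the mating pathway. The peptide should therefore have none of those effects, and 10 µM adds negligible osmolarity beside 1 M sorbitol. This strain cannot report on the pheromone response, but you are asking it only to be an osmotic standard. Keeping it in separate wells also prevents any interaction with the screening strains.

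Sorbitol shrinks cells as well as activating Hog1, which could concentrate any basal fluorescence. Yeast accumulate glycerol and recover much of their volume well within two hours, though, so the remaining effect should be small beside the induction of a promoter that is nearly silent without stress. Sorbitol also raises the medium's refractive index, but only from about 1.33 to 1.36, so cell outlines should remain visible. Because you segment in brightfield, cells do not have to be red to be counted.

The STL1 response is transient, and mCherry takes time to mature. Two hours allows substantial maturation, and the stable protein should persist through the limited division possible after the osmotic pause. Your score will thus reflect induction accumulated during the treatment, which suits a standard imaged at a fixed time.

As for other sources of red, your single-colour controls cover GFP bleed-through, and untreated cultures establish the background. BY4743 lacks the ade2 mutation responsible for red pigment, and this sorbitol dose is well tolerated, so widespread fluorescence from dying cells is not a plausible explanation for a clear shift. With 500 cells, counting error is at most about two percentage points per culture, and three cultures will show the biological variation.

Yes, the red-positive fraction is a fair measure of induction for this decision. Go ahead as planned, and adopt the strain if the treated cultures shift clearly to red.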